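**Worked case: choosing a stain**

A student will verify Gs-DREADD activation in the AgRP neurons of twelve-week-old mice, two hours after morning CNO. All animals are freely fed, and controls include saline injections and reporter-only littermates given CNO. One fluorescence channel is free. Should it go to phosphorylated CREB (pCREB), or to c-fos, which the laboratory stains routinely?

Off-target drug effects need not decide this, since the reporter-only littermates control for them.

The options differ in how much must happen before anything shows. Each added requirement is another way for a real event to escape notice. In flies, a recombination reporter inside a native gene can remain dark in certain neurons, possibly because they shut that region down. Here, c-fos requires transcription and translation beyond CREB phosphorylation, so it could make responding mice look like failures.

That argument only raises the question, and the answer is particular to these cells. Gs activation can raise pCREB and promote feeding for days without detectably inducing c-fos, while Gq gives c-fos without detectable extra pCREB. The split is unexplained. The student should stain pCREB, score its percentage among reporter-positive cells per mouse, and estimate the difference Δ and standard deviation σ in a pilot. About 16(σ/Δ)² + 1 mice per group gives 80% power.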